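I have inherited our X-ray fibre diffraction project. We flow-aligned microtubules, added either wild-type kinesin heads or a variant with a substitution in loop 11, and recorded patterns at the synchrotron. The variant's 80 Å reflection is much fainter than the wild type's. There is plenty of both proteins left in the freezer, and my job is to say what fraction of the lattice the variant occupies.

I can't get occupancy from that reflection alone, because it also depends on heads staying in register. Roughly, 15 Å of root-mean-square axial wobble cuts intensity to a quarter, just as losing half the heads would. I'll pellet both proteins with microtubules in the beamline buffer and nucleotide, subtracting what pellets without microtubules. I'll also freeze grids, average unselected segments in real space, and integrate density outside the wall against bare and saturated controls. If the variant's mass is there, I'll report that it binds well but is disordered.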